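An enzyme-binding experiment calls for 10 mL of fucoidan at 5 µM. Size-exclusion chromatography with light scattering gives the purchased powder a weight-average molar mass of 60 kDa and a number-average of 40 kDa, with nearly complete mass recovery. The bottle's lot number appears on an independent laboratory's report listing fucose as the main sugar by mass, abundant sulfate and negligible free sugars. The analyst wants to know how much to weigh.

The calculation follows from what the detectors measure. In each eluting slice, the refractive-index signal gives the mass concentration cᵢ. Scattering, extrapolated to zero angle in dilute solution, is proportional to cᵢMᵢ, so the calibrated ratio gives the molar mass Mᵢ.

Neither signal identifies the substance. That matters when identity rests on a label, because powder lacking fucoidan can still give a credible size. Here, an independent laboratory has established fucose and sulfate in this very lot, so no repeat testing is needed and the ordinary conversion applies.

For equal slice volumes, the number of chains in each is proportional to cᵢ/Mᵢ. Total mass divided by total moles is therefore Σcᵢ/Σ(cᵢ/Mᵢ), which is the number-average molar mass, Mn. The mass required for chain concentration C in volume V follows as m = C × V × Mn.

Substituting gives 5 × 10⁻⁶ mol/L × 0.010 L × 40,000 g/mol, or 2.0 mg. The analyst should dissolve 2.0 mg on a dry basis, make it up to 10 mL, and cite the lot report.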